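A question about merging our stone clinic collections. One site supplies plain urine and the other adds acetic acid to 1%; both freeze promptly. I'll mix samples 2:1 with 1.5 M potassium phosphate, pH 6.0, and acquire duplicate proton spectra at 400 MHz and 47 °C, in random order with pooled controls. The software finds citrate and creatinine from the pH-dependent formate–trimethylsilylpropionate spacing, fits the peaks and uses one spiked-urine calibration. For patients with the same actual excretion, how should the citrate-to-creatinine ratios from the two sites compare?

I'll start in the collection container, where citrate could be eaten by bacteria or trapped in calcium precipitates, and creatinine could hydrolyse to creatine. Prompt freezing leaves little time for either chemical or bacterial loss, and mixing thoroughly after thawing should keep precipitation losses small. The acid's added volume dilutes both compounds equally and cancels in the ratio.

Next comes the buffer. Acetic acid at 1% is about 175 mM, giving roughly 115 mM in the tube against 500 mM phosphate. At pH 6.0, only a modest fraction of that phosphate can accept protons, so I estimate that preserved samples could end up near pH 5. That will move both the citrate and creatinine lines, which would matter with fixed integration windows. Here, though, the formate–reference spacing reports each tube's pH and directs the fit. Protonation changes where the lines sit without changing the number of carbon-bound protons behind them, so their areas are preserved. A substantial bias would require the software to lose the peaks, which is the problem its pH tracking is built to prevent.

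Then I wonder whether the large acetate signal could hide either analyte. It sits near 2.0 ppm, roughly 200 Hz from the nearest citrate lines and over 400 Hz from the creatinine methyl signal. Its carbon-13 satellites extend only about 65 Hz, and its tail at citrate should be tiny and smooth. Provided the receiver isn't overloaded, it should contribute very little to either fit.

I therefore expect patients with the same excretion to give essentially the same citrate-to-creatinine ratio at both sites, within ordinary assay error, and I would merge them using the one calibration without a site correction. Running a few split urines with and without acid would confirm that the peak search covers the lower pH.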